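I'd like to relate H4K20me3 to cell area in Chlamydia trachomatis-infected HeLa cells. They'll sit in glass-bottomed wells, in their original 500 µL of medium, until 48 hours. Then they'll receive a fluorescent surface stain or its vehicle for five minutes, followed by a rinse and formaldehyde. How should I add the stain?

You're adding something to living cells, and the controls will share the handling. Shared handling can erode a phenotype without any comparison showing it. With this infection, fresh medium at 24 hours partly reduces hypermethylation a day later, which is why midcourse dosing calls for untouched wells and preferably the existing medium.

For that to happen, however, cells need time to change their chromatin. Yours will have built up the mark undisturbed, and bulk H4K20me3 turns over far too slowly for five minutes to matter.

Use an ordinary exchange. Premix stain or vehicle in warm fresh medium, replace the old medium, incubate for five minutes, rinse and fix.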